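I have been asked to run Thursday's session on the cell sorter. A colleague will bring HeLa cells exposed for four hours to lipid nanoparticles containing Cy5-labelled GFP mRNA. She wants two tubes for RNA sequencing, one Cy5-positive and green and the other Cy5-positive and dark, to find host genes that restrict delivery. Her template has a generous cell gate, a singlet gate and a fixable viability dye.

My concern is what will land in the dark tube. Particle-damaged cells keep their Cy5 but barely express, and an amine-reactive dye can miss many of them. A sorter will collect whatever passes the gates, so we could mistake a signature of dying for delivery genes.

I need a pilot before Thursday. After excluding debris and doublets, I will back-gate the Cy5-positive, GFP-negative events onto scatter, looking for lower forward scatter than untreated cells at similar side scatter. An unfixed aliquot gets propidium iodide at 5 µg/mL plus titrated Annexin V in calcium-containing binding buffer. It sits for 15–30 minutes at room temperature in darkness, then gets diluted in binding buffer and run without a wash.

With eFluor 450, roughly half the damaged cells can slip through. That rests on narrow evidence, so I will test her dye on treated cells too.

Both collection gates will require main-population scatter and negative stains. I will record the damaged population's frequency, uptake and expression separately. Only healthy dark cells belong in her comparison.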